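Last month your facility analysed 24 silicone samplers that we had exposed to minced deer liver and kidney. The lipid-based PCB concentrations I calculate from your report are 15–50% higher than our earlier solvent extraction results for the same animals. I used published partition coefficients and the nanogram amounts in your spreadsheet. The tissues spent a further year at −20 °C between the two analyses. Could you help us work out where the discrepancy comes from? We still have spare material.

A difference of 15–50% is within what these two methods can give, and I have two main suspects. One is the conversion to a lipid basis. Published coefficients usually refer to storage fat or oil, whereas liver and kidney lipid is largely phospholipid, which holds PCBs less well. Normalising to total lipid can therefore give lower values. The coefficients also vary with silicone type, so please check that yours match the material and are mass-based.

The other is fat absorbed by the samplers, which brings PCBs with it. With a coefficient of 30, a 0.5% fat gain adds about 15%. Uptake can differ between organs without tracking lipid content, so even lean kidney may be affected. Divide each result by 1 + Kf, where K is the lipid/silicone coefficient and f is that sampler's fractional weight gain. Without weights, estimate f for each organ using fresh samplers in your spare material.

Incomplete recovery in the earlier extraction, or a calibration difference between laboratories, is also possible. Storage is unlikely to matter, since PCBs are stable and drying doesn't change lipid-based values.

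Could you send your calculation, the coefficient source, sampler weights before and after exposure, and the earlier lipid method and recoveries? We will recheck our blanks, calibration and recovery correction. Offsets that vary by congener would suggest the coefficients, while ones that track weight gain would suggest fat.

If that doesn't settle it, I'd run both methods side by side on three or four spare samples, with a reference material and neutral lipid measured separately. Should the gap persist, we can report the silicone results as storage lipid equivalents.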